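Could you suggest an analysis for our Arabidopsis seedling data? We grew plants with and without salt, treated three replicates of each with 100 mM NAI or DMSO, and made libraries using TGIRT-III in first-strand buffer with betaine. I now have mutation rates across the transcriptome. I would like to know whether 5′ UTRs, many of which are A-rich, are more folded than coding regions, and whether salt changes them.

Measure adenine's response before you normalize anything. Despite its strong signal in other SHAPE protocols, it can be the weakest base with NAI and TGIRT-III, so pooled scaling could make your UTRs look folded merely because of their composition. Support for this is limited, and the gap has no established size.

Keep sites with at least 1,000 reads in both NAI and DMSO libraries. Plot cumulative distributions of both rates for each base and growth condition. Subtract DMSO from NAI, then divide adenine's mean increase by that of the remaining bases in each replicate.

Next, examine accessible, unpaired sites in ribosomal RNA, where weak adenines would implicate the assay. If adenine still separates paired from unpaired sites, try normalizing each base separately. Otherwise, omit its folding constraints. Retain a correction only if it improves agreement with the known structure.

Compare UTRs and coding regions in 50-nucleotide windows, then repeat without adenines, since averaging preserves composition bias. For salt effects, smooth position-matched log2 reactivity ratios over 10 nucleotides.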